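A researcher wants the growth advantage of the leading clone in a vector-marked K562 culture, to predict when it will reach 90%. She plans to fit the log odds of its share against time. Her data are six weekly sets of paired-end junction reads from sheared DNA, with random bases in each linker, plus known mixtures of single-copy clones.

Most people would filter at 95% identity and count shear lengths. Model the count as L(1 − exp(−qn/L)), for n molecules, passing fraction q and L equally likely lengths. Because a site's reads share their flank, local divergence can drive q toward zero, erasing it. So use BWA-MEM, filtering on mapping quality and intact junctions. As n grows, the count approaches L, flattening the slope, and inversion becomes unreliable. Random tags (UMIs) have far larger L, so fit p = site's distinct tags / total, cross-checking raw reads. Evidence covers one line, so verify settings against the mixtures.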